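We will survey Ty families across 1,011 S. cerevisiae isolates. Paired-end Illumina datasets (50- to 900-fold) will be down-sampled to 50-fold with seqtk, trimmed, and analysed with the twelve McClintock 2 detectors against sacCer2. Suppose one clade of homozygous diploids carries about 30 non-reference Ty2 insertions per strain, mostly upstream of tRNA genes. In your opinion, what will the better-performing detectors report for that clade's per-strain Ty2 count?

The main design question is whether 50-fold coverage leaves enough evidence at each insertion. In a homozygous diploid, both chromosome copies carry the insertion, so its junctions receive the full depth. Even after trimming, each should have very roughly tens of split reads or discordant pairs, whereas detectors generally need only a few. Depth would matter for insertions present in a small fraction of cells, but here extra reads would recover little, and equal coverage makes the strains easier to compare.

Regions upstream of tRNA genes are normal Ty2 targets and usually offer enough unique flanking sequence for mapping. A few insertions nested in older Ty sequence may be missed or misassigned, as they would be at higher depth. Detectors will also differ on exact breakpoints, which matters little for counting.

The better-performing detectors should therefore report close to 30 non-reference Ty2 insertions per strain, probably a few fewer, consistently across the clade and mostly upstream of tRNA genes.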